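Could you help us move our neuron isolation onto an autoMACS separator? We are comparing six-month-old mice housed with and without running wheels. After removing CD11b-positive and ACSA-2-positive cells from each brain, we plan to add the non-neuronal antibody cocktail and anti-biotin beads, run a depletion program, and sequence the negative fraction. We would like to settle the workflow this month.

An automated separator still passes unlabeled cells, so test a spare brain first. Although the cocktail can deliver at least 90% neurons, results vary between laboratories, and leftover endothelium or oligodendrocytes could imitate an exercise effect. Compare Pecam1, Cldn5 and Olig2 with Map2. If vascular signal remains, include about 10 µL of CD31 MicroBeads alongside the anti-biotin beads. If Olig2 remains, try anti-O4 beads beforehand. Evidence for these fixes is thin, so confirm them on your instrument. Measure recovery too, and choose one low-input preparation for all samples if RNA falls below roughly 100 ng.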